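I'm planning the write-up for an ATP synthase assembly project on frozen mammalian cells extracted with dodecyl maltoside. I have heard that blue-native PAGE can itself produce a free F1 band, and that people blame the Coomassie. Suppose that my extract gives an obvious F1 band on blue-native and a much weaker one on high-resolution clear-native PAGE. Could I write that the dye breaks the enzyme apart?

That would claim more than I had tested. Coomassie G-250 probably does detach some F1 from Fo, but switching methods changes several things together. Besides dropping the dye, I would be using a cathode buffer with anionic and neutral detergents, and loading with one-tenth volume each of 50% glycerol and 0.1% Ponceau S. Any difference belongs to that whole package.

Even the narrower claim needs a fair comparison. I must use a single extract, equal loads of 5–10 µg and matching 3–12% gels with 3% stacks, then probe both blots for ATP5A. I also need F1 relative to holoenzyme within each blot, since a weaker band might just mean a weaker transfer. If the shares proved similar, I would be discussing the sample, or its freezing and extraction, instead.

If the share really is smaller on clear-native, I won't present the extra F1 as an assembly defect, and I'll try the full clear-native method first for the remaining measurements. My sentence will be: "The proportion of free F1 depended on blue-native conditions, probably reflecting detachment by Coomassie G-250."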